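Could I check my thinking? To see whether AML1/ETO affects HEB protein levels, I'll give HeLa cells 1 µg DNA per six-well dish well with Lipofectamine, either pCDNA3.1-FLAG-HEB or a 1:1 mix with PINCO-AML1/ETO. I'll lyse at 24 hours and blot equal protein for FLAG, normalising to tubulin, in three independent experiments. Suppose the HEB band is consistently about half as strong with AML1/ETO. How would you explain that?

Let's write down what each well receives. The HEB-only well gets 1 µg of HEB plasmid. The mixed well gets 1 µg in total, so only 0.5 µg is HEB plasmid. If expression is roughly proportional to dose, we predict half the FLAG signal without AML1/ETO doing anything. Tubulin corrects for lysate loading, so it cannot cancel that difference, and repeating the experiment simply reproduces it.

We might also wonder whether the mixtures transfect with different efficiencies. With the same total DNA and reagent, we would expect a modest difference at most, and it would have to approach twofold to explain this band alone. We already have a twofold difference built into the design.

So our likeliest explanation is the halved HEB plasmid dose, and the result gives no evidence that AML1/ETO lowers HEB protein. We should compare 0.5 µg FLAG-HEB plus 0.5 µg empty PINCO with 0.5 µg FLAG-HEB plus 0.5 µg PINCO-AML1/ETO, ideally including the same small amount of a reporter to track delivery and expression, and confirm AML1/ETO by blot. We would expect the bands to be about equal then. Only if a reduction persists should we pursue effects on HEB synthesis or stability.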